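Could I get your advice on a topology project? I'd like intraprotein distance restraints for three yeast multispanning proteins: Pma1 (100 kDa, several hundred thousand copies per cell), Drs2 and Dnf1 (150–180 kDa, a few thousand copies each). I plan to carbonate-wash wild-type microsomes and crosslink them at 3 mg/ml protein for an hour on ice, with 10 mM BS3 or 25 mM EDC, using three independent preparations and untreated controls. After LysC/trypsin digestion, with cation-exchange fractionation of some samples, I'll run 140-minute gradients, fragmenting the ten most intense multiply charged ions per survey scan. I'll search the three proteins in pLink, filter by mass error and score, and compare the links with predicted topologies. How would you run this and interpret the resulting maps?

Suppose the untreated controls look clean and all three proteins yield maps, but the restraints prove wrong. The likeliest cause is spectral assignment. Treated microsomes contain modified and crosslinked peptides from a thousand or more proteins, yet the search can explain them with only three sequences. Some will fit by chance, and untreated controls underestimate this error because they lack those reaction products.

That background matters when true links are scarce. Drs2 and Dnf1 are roughly a hundredfold less abundant than Pma1, and a given link may form in only a percent or so of molecules, possibly fewer with EDC on ice. Their linked peptides would therefore be roughly ten thousandfold below ordinary Pma1 peptides. Top-ten acquisition will almost never select them, and cation exchange is unlikely to close that gap. Their long sequences nevertheless offer more candidate pairs for false matches than Pma1 does.

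A second error invisible to the controls concerns real links. Pma1 forms hexamers, so two Pma1 peptides may come from neighbouring subunits. This matters mainly near interfaces, where a link cannot be assumed to be intramolecular.

The likely outcome is a modest set of real Pma1 links, mostly in its cytosolic domains, and Drs2 and Dnf1 maps that are empty or largely false. Those two should be tagged and affinity-purified, with overexpression alongside Cdc50 and Lem3 respectively if needed. Pma1 can serve as the pilot. Fractionate every sample, favour precursors of charge 3+ and above, and search against all proteins detected in the preparation, allowing monolinks and estimating FDR at the residue-pair level. Require good fragment coverage of both peptides, ideally with isotope-coded BS3 doublets. Test accepted links against Cα distances of roughly 30 Å for BS3 and 20 Å for EDC, considering both subunit assignments for Pma1. Links joining opposite membrane faces should be read as likely misassignments before any topology is revised.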